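A cell biologist would naturally expect a serum-free medium that produces blood vessel tubes to produce lymphatic tubes too. Instead, lymphatic cells mostly form solid cords, possibly because they contract and regress too readily. Given suitable drugs, they build hollow networks.

Likewise, a bacterial mutant can seem to have lost indole's protection against an antibiotic when tested only at the parent strain's indole dose, although another dose protects it. In both cases, a borrowed condition makes a capable candidate look poor.

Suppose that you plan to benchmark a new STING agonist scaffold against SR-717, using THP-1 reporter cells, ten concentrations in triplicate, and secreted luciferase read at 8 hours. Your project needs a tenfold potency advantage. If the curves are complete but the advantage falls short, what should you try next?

Here, too, different candidates get one condition that may suit them unequally. The incubation corresponds to the medium or the indole dose. If your scaffold acts slowly, an early reading understates its later advantage, and you could abandon it needlessly. A slow STING agonist's EC50 can fall a hundredfold overnight while a faster one's barely moves, for reasons still unknown.

Because the potency ratio can depend on readout time, we recommend full curves at 8 and 24 hours before any new chemistry. Extend the dilutions a hundredfold downward. Then compare STING phosphorylation over the first several hours at each compound's EC80, noting when that dose was defined. Unlike a medium, the endpoint shouldn't simply be optimised for your candidate: if the ratios differ, report both with their times.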